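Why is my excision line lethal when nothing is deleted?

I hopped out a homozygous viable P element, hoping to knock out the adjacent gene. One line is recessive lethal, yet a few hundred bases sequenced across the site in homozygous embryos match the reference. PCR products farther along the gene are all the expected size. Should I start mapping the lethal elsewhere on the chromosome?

Sequence those other products first. Excision lines can lose the entire element and still have a few bases added or missing a kilobase or two away. Your read stops short of that, and an ordinary gel cannot resolve so small a difference.

Tile overlapping amplicons over at least 2 kb in both directions, extending them to take in the promoter and full transcript. Read every one in the mutant, the original insertion stock, your background strain and any sibling alleles. The parent matters because differences from the reference may just be strain polymorphisms. Keep anything unique to the mutant, even in non-coding DNA, and verify it from a fresh PCR.

Meanwhile, cross the line to a deficiency spanning the gene and to independent alleles. Failure to complement points to your locus, whereas complementation of the deficiency would justify mapping elsewhere. Transgenic rescue can confirm the gene, though it won't prove that a particular indel is responsible.

Evidence for these distant lesions is sparse and their frequency is unknown, so let your own reads and crosses decide.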